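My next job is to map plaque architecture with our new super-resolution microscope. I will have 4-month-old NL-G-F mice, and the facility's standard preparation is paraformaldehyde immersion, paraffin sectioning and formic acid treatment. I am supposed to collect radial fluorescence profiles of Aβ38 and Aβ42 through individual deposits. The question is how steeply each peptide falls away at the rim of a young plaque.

I should prepare every brain two ways, half in paraformaldehyde and half in Bouin's fluid, before booking long imaging sessions. In paraffin sections from these mice, paraformaldehyde gives a diffuse halo of Aβ38 and N-terminal Aβ, while Bouin's gives compact plaques. The rim I have been asked to measure is exactly what changes. Better optics would only record one preparation's version in finer detail, and Aβ42 would mark the plaques in both without warning me.

Here is my bench plan.

1. I will perfuse with saline and separate the hemispheres, so each mouse is its own control.
2. One side will spend a day in 4% paraformaldehyde and the other a day in Bouin's. I must not leave residues to dry, because dry picric acid is explosive.
3. I will dehydrate and embed them alike, then cut at 6 µm.
4. After dewaxing, I will apply 98% formic acid for four minutes. Citrate autoclaving is no substitute, as it leaves Aβ42 faint after paraformaldehyde and undetectable after Bouin's in this line.
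5. I will stain for N-terminal Aβ and double-label Aβ38 and Aβ42.
6. I will hold acquisition and reconstruction settings constant, then compare rim profiles and Aβ38 signal within each animal.

I will be tempted to believe the sharper images, but the cause of the difference is unknown. Paraformaldehyde might hold the peptide so weakly that it spreads during processing. It is also possible that loose Aβ really surrounds the core, and that the acidic fixative extracts, compacts or masks it. My profiles cannot choose between those accounts.

If the two sides match across mice, I will keep the facility's preparation. If they differ, as I expect, I will present both profiles, call rim steepness fixative-dependent, and make no claim about the living plaque without independent evidence.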